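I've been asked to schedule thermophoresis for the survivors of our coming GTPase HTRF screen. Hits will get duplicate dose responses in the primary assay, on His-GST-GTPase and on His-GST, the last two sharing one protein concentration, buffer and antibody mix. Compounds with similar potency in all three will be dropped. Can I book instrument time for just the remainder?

My count depends on a filter that includes the target itself. Such filters can respond to real ligands, possibly through altered association between tagged molecules. If His-GST-GTPase alone decided rejection, I might discard binders and book too few sessions.

That mistake requires a loss of signal that could depend on the GTPase. But each compound we drop must also inhibit matched His-GST at similar doses, and those wells have no GTPase to bind. Interference is then enough to explain its primary result. Anything that inhibits the dual-tagged target while sparing His-GST stays on my list for a binding test anyway.

I'll book for the remainder, with no slots reserved for the rejects.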